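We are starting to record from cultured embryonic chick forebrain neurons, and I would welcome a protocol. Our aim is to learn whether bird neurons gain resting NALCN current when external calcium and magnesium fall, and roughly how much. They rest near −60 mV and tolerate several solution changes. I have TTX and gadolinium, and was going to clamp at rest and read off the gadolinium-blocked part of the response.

A quick reading at −60 mV could tell you that these cells gain no NALCN current when they actually do. In neocortical neurons, low divalents can also recruit a voltage-dependent outward current that gadolinium blocks. Around your holding potential, it could cancel the inward signal entirely. The evidence for it is thin and its identity unknown, so test for it in chick, even if you use a cesium internal.

1. Include 1 µM TTX in every bath, since reduced divalents shift sodium window current toward rest.
2. Hold at −70 mV and deliver 50 ms commands to −100, −90, −80, −70, −60 and −50 mV. Leave leak subtraction off and measure the mean over the closing 5 ms.
3. Do this with calcium and magnesium at 1.1 mM each and at 0.2 mM each. Repeat the pair with 10 µM gadolinium.
4. Within each neuron, take low minus normal, then subtract the same difference in gadolinium. Call the result D(V).
5. Examine the curve and the subtracted sweeps. A strongly negative reversal, or an outward hump that rises and fades at −60 to −50 mV, reveals interference. A straight line aimed at 0 mV means a direct reading will serve.
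6. Otherwise, rely on −100 mV, where interference should be weakest. With NALCN reversing at 0 mV, the gain at your resting potential is D(−100) × 60/100. Keep the affected voltages out of any fit.
7. Verify that D(V)/V is about equal at your lowest commands. If it is still changing, extend them downward and regard the amount as undetermined.

Publish the calculated gain together with the observed D(−60), and explain that the calculation can miss in either direction. Gadolinium may block other inward currents, which only genetic removal of NALCN would firmly separate. Also, NALCN in cell lines can conduct less at negative potentials, so the real gain may exceed yours considerably. Distrust the scaling if inward current fades during hyperpolarization, but remember that a steady trace cannot validate it.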